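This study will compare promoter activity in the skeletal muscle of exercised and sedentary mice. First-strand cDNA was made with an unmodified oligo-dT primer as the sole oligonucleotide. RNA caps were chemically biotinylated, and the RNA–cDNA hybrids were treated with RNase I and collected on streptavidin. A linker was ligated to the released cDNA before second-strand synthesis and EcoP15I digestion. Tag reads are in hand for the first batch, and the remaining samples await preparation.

The remaining libraries will use the same unmodified primer. Adding 5′ biotin-TEG to oligo-dT suppresses primer-derived byproducts in template-switching libraries, but these samples receive their linker by ligation and never meet a switching oligo. Moreover, capture is what selects their 5′ ends, so a biotinylated primer would pull down incomplete cDNAs.

Reads will undergo standard quality control, trimming and mapping. Promoter activity will equal one million times the promoter's tags divided by all mapped tags, with no length adjustment, and groups will be compared by fold change.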